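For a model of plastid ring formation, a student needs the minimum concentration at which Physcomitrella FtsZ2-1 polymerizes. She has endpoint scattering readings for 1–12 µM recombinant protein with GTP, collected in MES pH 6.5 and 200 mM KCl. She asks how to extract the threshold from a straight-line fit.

Only soluble protein above the threshold polymerizes, so S ≈ k(C − A − Cc) + B, where C is total protein, A is aggregated protein, Cc is the threshold and B is aggregate scattering. The concentration intercept gives Cc when A and B are negligible. Moss FtsZ2-1 aggregates at pH 6.5, and raised salt precipitates it, so her fit would mislead.

She should repeat with fresh, alkaline-purified protein in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, subtract GTP-free controls, and extrapolate. Expect roughly 2 µM, which may not hold inside plastids.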